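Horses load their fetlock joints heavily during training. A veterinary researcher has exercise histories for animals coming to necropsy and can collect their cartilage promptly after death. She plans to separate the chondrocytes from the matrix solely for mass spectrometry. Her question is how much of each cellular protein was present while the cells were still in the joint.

The usual approach digests living tissue, letting abundances drift. For protein amount P, dP/dt = s − kP, and isolation can alter both synthesis s and degradation constant k. Blocking translation leaves P(t) = P(0)exp(−kt), so even brief digestion depletes unstable proteins. Preserving P(0) requires stopping both processes.

Therefore, fix fragments in 0.1% paraformaldehyde for 2 hours at 4°C, wash, and only then digest. Human cartilage treated this way still yields cells and roughly 7,000 quantifiable proteins. Horses need a pilot: halves fixed before digestion should contain much less HMOX1 than halves fixed afterward.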